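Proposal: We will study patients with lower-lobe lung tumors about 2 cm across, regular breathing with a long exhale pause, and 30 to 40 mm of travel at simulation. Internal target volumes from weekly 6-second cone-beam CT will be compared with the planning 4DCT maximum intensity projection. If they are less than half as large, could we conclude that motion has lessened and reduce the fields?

Review: No. The comparison changes the imaging method for an object that visits one extreme only briefly. A short acquisition sees that extreme from few directions, and may render it too weakly to delineate. These tumors could thus appear confined to exhale with their motion unchanged, and smaller fields would miss them at inhale.

In phantoms, a 2 cm target with exhale-weighted motion keeps its full envelope to 10 mm amplitude from center. From 15 mm, it abruptly shows only about 1.2 times its static volume, 40% of the envelope at best. Patients are untested, but your amplitudes are 15 to 20 mm, so I would suspect this first.

Please add a same-day 60-second scan, which should restore the envelope if the shrinkage is artifactual, and require a repeat 4DCT before reducing any field.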